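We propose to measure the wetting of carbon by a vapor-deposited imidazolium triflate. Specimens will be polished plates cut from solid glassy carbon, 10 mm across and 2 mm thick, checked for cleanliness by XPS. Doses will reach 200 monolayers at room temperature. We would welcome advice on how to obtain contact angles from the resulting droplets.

Reviewer's comment: A surface characterised only before wetting made me pause, since liquids can dislodge weakly attached material. Flow, for instance, pulls membrane bulges off bacteria, probably inflating their measured lifetimes. At your doses, ionic liquid can open a thin evaporated carbon film on indium tin oxide, so that droplets attributed to carbon actually touch oxide.

That failure requires a coating and a different material beneath it. Your plates are carbon throughout, with no such interface to part. Go ahead with the planned doses, profile the droplets by tapping-mode AFM, and fit spherical caps for the angles. Report them as values for polished glassy carbon. No coating-survival series is needed.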